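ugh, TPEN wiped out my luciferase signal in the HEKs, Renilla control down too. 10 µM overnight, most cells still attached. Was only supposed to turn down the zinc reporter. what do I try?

Most likely 10 µM overnight was just too harsh. That much TPEN can suppress transcription and translation broadly and start apoptosis, and HEKs can stay attached well into that. I'd try 1, 2, 3 and 5 µM for 4 to 6 hours, starting about 24 hours after transfection. Include matched DMSO and your top dose premixed with equimolar zinc sulfate, and keep the serum lot and percentage fixed, because the dose response is steep and depends on the zinc in the medium.

These are the possibilities, in order:

- If it's general zinc starvation or toxicity, zinc cotreatment should restore both signals. Check ATP or caspase-3/7 in parallel wells, and use the highest dose that keeps raw Renilla within about 20% of vehicle.
- If zinc doesn't rescue and the vehicle wells are low too, suspect the DMSO, transfection or assay reagents. Keep DMSO at 0.1% or less and test a lysate that worked before.
- Direct interference with both luciferases is unlikely. Spiking TPEN into untreated lysate will settle that in minutes.

If you have lysate left, measure total protein today. A big drop points to cell loss or stalled growth, while normal protein with low Renilla suggests expression has shut down. Either way, I wouldn't interpret the ratios from this run.

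The catch with a shorter treatment is that existing firefly luciferase takes hours to disappear, so the decrease may be modest. A destabilized luciferase helps, or you can check MT2A by qPCR at 4 to 6 hours to confirm that the treatment worked. If yours is an MRE reporter with low basal activity, inducing with 50 to 100 µM zinc in serum-containing medium will check that it responds, but that much zinc will swamp the TPEN, so use separate wells.

If you need overnight depletion, try 0.5 to 2 µM, or switch to medium with Chelex-treated serum and a zinc add-back control, which is usually gentler.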